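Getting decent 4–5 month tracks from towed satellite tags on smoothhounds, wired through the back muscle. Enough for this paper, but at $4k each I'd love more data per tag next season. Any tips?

Four to five months is respectable for a towed tag on a shark that size, so I'd refine what you have. The best gain depends on what ends your tracks, which this season's last few weeks of messages should show. Falling voltage, or a transmission count near the rated total, suggests the battery. Messages dwindling at healthy voltage suggest fouling, while a tag that starts drifting and reporting continuously has been shed.

My first bet would be shedding, because constant drag works wire through muscle. Use the smallest tag body available and the shortest tether that still lets the antenna clear the water without the tag striking the tail. Sleeve the wire in soft medical tubing, spread the load with small backing plates, and add a swivel. Attach at the first dorsal base, where the fin cartilages give more purchase, and favour your largest animals.

If it's fouling, use the manufacturer's recommended coating on the tag and tether, keeping the wet/dry contacts and sensors clear. If it's the battery, divide the rated transmissions by your target duration and set that as the daily cap. I'd be cautious about switching off on alternate days, since smoothhounds give you few surfacing opportunities as it is. Prioritise locations and compact depth and temperature summaries.

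Recovery may be your cheapest gain. Print a reward and phone number on each tag, tell local fishers, and borrow an Argos goniometer to find drifters. A returned tag can often be refurbished for well below the new price, and archiving models hold far more than they transmit. Also stagger deployments, or tag just before the movement you care about, so the same five months tell you something new.

Try any attachment change on half the tags, keeping the rest for comparison. If you need a full year, small pop-up tags are an option at the cost of much coarser positions, while implanted acoustic tags give several years for about $400 each wherever there are receivers.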